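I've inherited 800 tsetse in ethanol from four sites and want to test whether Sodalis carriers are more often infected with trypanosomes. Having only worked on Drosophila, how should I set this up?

Test each fly individually for both organisms, since pooling hides the association. Record site, species, sex and wing fray, because older flies have had more exposure.

Remove each head with its proboscis for extraction, using a fresh blade, and store the body. Heads yield Sodalis, T. vivax, T. congolense and T. brucei, though they miss midgut-only infections. Abdomens can stay positive for days from trypanosomes that were merely swallowed.

Rinse, dry off the ethanol and bead-beat thoroughly, as tsetse are tougher than Drosophila. Digest overnight with proteinase K and column-extract, mixing sites within batches and including blanks. Run a tsetse gene PCR for DNA quality, ITS1 for trypanosomes and a Sodalis-specific PCR such as hemolysin, with positive controls.

Pilot 24 flies per site. If nearly all carry Sodalis, compare its density by qPCR instead.

Use logistic regression of infection on Sodalis, adjusting for site, species, sex and age, since site differences alone can create an association. Numbers permitting, analyse T. vivax separately, because it develops in the mouthparts without a midgut stage.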